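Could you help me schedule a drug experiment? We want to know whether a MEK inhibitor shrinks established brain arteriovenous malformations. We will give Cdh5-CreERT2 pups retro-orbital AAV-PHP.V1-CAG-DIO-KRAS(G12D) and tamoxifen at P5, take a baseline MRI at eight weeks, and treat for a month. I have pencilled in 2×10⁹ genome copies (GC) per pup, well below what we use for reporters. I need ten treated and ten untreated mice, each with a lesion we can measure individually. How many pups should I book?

Cut the dose to about 3×10⁷ GC, then book at least 30 Cre-positive pups, plus a margin.

Reporter doses are meant to reach as many cells as possible, while a malformation needs only a rare initiating event. Even 1×10⁹ GC gives nearly 60 lesions per brain and shortens survival. At your dose, expect crowded brains and losses before the baseline scan, which extra litters would not fix.

Mean lesion count is roughly dose/(1.6×10⁷ GC), so 3×10⁷ gives about two. That rule has little data behind it, and titres differ between facilities. First try your lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC, recording whole-brain counts and survival to twelve weeks.

Dilute serially to 3×10⁹ GC/mL in PBS with 0.001% Pluronic F-68. Inject 10 µL under anaesthesia, with 100 µg tamoxifen in corn oil subcutaneously in the same session.

With Poisson counts, about 85% of brains will have a lesion. Assuming 80% survival, 20/(0.80 × 0.85) rounds up to 30. Lesions may be only 300–500 µm across, so increase enrolment if your scanner misses some.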